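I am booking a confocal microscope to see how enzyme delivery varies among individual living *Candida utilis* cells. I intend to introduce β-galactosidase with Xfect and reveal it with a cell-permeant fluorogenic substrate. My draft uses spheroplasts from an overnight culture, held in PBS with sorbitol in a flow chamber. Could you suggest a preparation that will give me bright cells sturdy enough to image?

Use walled cells. They withstand handling better, Xfect gets this enzyme into them, and their total activity, surface enzyme included, resembles that of spheroplasts. For brightness, change your harvest and buffer: together, the first two steps give around two and a half times the total activity of the standard PBS procedure.

1. Collect a YPD culture in early log, before OD600 reaches 1.
2. Resuspend at 4 × 10⁷ cells per mL in salt-free 10 mM MES, pH 6.0.
3. Let 4 µg of enzyme stand with Xfect for 30 minutes at room temperature, using the supplier's dose and volume. Prepare an enzyme-only control too.
4. Incubate with the cells for 60 minutes at 30°C and rinse in PBS.
5. Inactivate the enzyme remaining outside with 50 mM citrate, pH 4.0, and return the cells to PBS at once.
6. Add substrate and image both samples with identical settings.

A bright cell may hold its enzyme in endosomes or vacuoles as well as cytosol. Load the chamber with intact, citrate-treated cells, and score fluorescence above the control as internal delivery.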